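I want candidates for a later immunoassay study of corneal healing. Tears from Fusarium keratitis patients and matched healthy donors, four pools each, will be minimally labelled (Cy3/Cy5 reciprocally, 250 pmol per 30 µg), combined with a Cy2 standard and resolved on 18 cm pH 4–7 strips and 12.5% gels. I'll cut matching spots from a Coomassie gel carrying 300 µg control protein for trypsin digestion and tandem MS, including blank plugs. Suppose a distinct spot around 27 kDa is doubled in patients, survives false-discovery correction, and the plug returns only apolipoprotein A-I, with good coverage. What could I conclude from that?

The doubling is measured on dye-labelled molecules, while the identification comes from unlabelled protein on another gel, so the two need to run to matching positions. Minimal CyDyes carry a positive charge that replaces the one lost from the lysine, leaving the isoelectric point essentially unchanged. At this dye ratio, labelled molecules mostly carry a single dye, adding roughly 0.5 kDa. That is about 2% at 27 kDa, a displacement of around a millimetre or less, which is too little to confuse a distinct spot with its neighbours. Coomassie also shows you the unlabelled protein directly, so you cut where it actually lies.

You could therefore conclude that this spot is apolipoprotein A-I and that it is about twice as abundant, per microgram of tear protein, in the patient pools. The position fits mature apoA-I, at about 28 kDa with a pI in the mid-fives. Good coverage of a single protein, with clean blanks, supports the assignment, while reciprocal labelling and the Cy2 standard account for dye bias and gel variation.

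ApoA-I is abundant in plasma, so leakage across the inflamed ocular surface is a plausible source. Whether it tracks healing is the question for your next study, and it is a sound candidate to take forward. Measure it by immunoassay in individual tear samples, alongside total protein, and follow it as the ulcers close.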